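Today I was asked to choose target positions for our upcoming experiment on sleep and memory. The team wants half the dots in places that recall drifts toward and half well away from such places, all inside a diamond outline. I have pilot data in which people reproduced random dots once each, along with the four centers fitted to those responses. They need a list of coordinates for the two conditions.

My "away" targets could land on attractors that this fit missed. Four was an input, and shifting the centers to the diamond's tips would leave it untested.

I need the full density first. I'll relay about 500 random dots through roughly 20 people each, everyone reproducing the previous response, until the map settles. I'll smooth at 0.025 of image size, expecting graded patches along edges and near tips. Because viewing time and smoothing change the count, I'll match the sleep experiment's exposure and choose positions that stay dense or sparse across kernel widths and both halves of the chains.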